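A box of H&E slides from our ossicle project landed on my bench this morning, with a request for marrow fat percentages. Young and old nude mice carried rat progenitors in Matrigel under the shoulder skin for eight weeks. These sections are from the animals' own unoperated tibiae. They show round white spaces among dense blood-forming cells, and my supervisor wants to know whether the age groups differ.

I would want perilipin and Oil Red O if these were the implants, where leftover gel can masquerade as fat. But no gel entered these tibiae, and this is native marrow, so the usual reading holds. I will blind the labels, outline the same region below each growth plate and trace the smooth, empty adipocyte profiles, skipping vessels and tears. Their summed area divided by total marrow area, times 100, gives the percentage. After averaging sections for each mouse, I can compare the ages without extra stains.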